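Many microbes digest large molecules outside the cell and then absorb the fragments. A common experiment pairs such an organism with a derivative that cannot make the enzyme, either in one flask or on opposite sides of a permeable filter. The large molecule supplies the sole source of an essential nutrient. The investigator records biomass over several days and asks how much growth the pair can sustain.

The answer can depend heavily on who is present at the start. One might expect scarce producers simply to lengthen the lag. However, their partners consume food that would otherwise build more producers, so growth may never take off.

Multiply density by volume for each strain, then divide the non-producer count by the total across all connected liquid. For Bacillus subtilis on protein, expect to lose roughly a third of the yield at a fraction of 0.1, most at 0.5, and virtually all at 0.8. A filter offers no assured protection. With equal densities in chambers differing fourfold in volume, exchanging the occupants shifts the fraction from 0.2 to 0.8 and can turn rescue into collapse.

These guides rest on limited evidence, and results elsewhere are mixed. Pseudomonas mixtures on scarce protein can outyield pure producers, and fungal mixtures can catch up late. Therefore, hold the layout constant and test several ratios at several substrate concentrations. Read each at its own plateau, because stopping when pure producers finish confuses delay with loss.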